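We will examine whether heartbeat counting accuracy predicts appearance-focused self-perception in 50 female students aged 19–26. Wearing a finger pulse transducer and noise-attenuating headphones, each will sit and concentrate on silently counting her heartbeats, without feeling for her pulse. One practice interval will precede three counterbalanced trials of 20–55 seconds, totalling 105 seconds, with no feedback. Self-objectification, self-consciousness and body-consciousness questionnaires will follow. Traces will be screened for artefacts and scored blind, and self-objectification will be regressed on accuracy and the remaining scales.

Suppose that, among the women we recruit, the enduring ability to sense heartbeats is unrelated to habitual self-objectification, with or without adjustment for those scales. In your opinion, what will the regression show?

With the two enduring traits unrelated, a systematic association could appear only if something else influenced both the counting score and the questionnaire answers. In a sample of 50, a partial correlation must reach roughly 0.29 to be significant, which gives a scale for judging the candidates.

Arousal during testing is one. A nervous participant may have more forceful heartbeats that are easier to count, and may also feel more self-conscious when answering. However, arousal would have to correlate at more than about 0.5 with each measure to generate an association of that size alone. These women are seated quietly, with no stressor or feedback, and self-objectification questionnaires ask about habitual attitudes. Even rough, fairly generous correlations of 0.3 with counting and 0.2 with the answers would produce only about 0.06, well within sampling noise.

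Counting scores also reflect beliefs about heart rate and willingness to guess. This limits them as a measure of true sensitivity, but creates a slope only if those tendencies also track self-objectification, and there is little reason to expect a strong link. Similarly, counting first could draw attention to the body before the questionnaires. Since everyone does the same brief task, a shared shift would change the intercept. Changing the slope would require good and poor counters to revise their habitual self-descriptions quite differently, without being told how they performed.

The regression will therefore most likely show a small, nonsignificant coefficient for accuracy, with a confidence interval spanning zero. The standardised estimate could fall on either side, usually within roughly 0.3 of zero, with about the usual one-in-twenty chance of a false positive. The other scales may still predict self-objectification because their content overlaps, so the overall model could be significant while accuracy adds almost nothing.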